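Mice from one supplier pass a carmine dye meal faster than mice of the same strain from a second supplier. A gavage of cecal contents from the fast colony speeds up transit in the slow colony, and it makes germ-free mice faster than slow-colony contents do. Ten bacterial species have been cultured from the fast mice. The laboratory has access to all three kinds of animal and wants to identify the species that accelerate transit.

Every successful transfer so far moved an entire community, so none has tested whether the recipients can respond to one species.

Suppose fast transit requires a driver, room for it to grow, and a partner that feeds it. Cecal contents deliver driver and partner together. A pure culture delivers only the driver. Germ-free mice have room but no partner, and slow-colony mice may have neither, so a true driver can score zero in both.

The ideal recipient therefore has everything except the driver. The closest available animal is a fast-colony mouse made slow by an antibiotic, in which partners may persist or grow back. The procedure follows from this.

First, find a drug that abolishes fast transit. Two weeks of vancomycin at 0.25 g/L in the water is a starting point. Verify by sequencing that candidates fall while other residents remain, and confirm that transit stays slow after withdrawal for the length of the assay.

Second, withdraw the drug and give each group one species by gavage on eight consecutive days. Prepare each day's dose by pelleting 10 mL of a 48-hour anaerobic culture into 1 mL of saline, using 200 µL per mouse. Then measure transit.

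Third, set the scale with saline-dosed fast-colony mice, both untreated (U) and antibiotic-treated (B). An isolate group with transit time I has restored the fraction (I − B) / (U − B). In further treated mice, an unrelated commensal tests specificity, and the ten species pooled test whether the collection suffices. Sequence feces for a return toward the original community.

Finally, test hits in germ-free and slow-colony mice to ask whether they act alone. A negative does not cancel a hit.

Support for this reasoning is limited, and poor engraftment can mimic a missing partner, so track each isolate in feces. Without durable suppression, use pools and leave-one-out mixtures in slow-colony mice, leaving single-isolate negatives unresolved.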